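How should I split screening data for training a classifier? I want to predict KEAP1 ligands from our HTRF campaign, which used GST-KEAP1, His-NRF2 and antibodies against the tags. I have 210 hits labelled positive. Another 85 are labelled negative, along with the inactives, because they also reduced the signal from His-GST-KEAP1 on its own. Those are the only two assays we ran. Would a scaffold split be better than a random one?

The assay behind those 85 negative labels still contains KEAP1. Real ligands could lower its signal, perhaps by changing how the GST fusions associate, so you may be teaching the model to reject binders. A scaffold split is sensible, but first relabel the 85 as unresolved.

Ask the lab to titrate His-GST-KEAP1 to the primary signal, then set up plain His-GST at the same concentration with identical antibodies and buffer. Run the hits as dose responses in all three assays.

Label compounds that inhibit His-GST near their primary potency as interference. Those that spare it but inhibit His-GST-KEAP1 are candidate binders, even if their two EC50s match. Test these against GST-free KEAP1 by SPR or thermophoresis, alongside hits flat in both controls, whose binding site is also unknown.

Base your ligand labels on that binding result. The control pattern alone has little evidence behind it and could reflect aggregation or denaturation. Leave unresolved compounds out of both training and test sets, and then split by scaffold.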